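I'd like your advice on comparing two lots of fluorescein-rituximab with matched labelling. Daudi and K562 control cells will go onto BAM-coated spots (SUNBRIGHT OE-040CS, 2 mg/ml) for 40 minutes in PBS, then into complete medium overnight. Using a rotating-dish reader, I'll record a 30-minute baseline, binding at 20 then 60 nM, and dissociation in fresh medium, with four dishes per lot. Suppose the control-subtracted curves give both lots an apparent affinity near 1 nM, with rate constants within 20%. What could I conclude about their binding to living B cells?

The reader responds to fluorescein retained over each cell spot, so I first ask whether anything besides CD20 binding could produce these curves. Free antibody and general sticking should largely disappear with the K562 subtraction. Fc receptors differ between the two lines and won't cancel perfectly, but their FcγRII binds monomeric IgG1 with roughly micromolar affinity and releases it quickly. Without CD20 binding, I would expect a small, rapidly reversible difference at 20–60 nM, which would not resemble a 1 nM interaction.

Next I wonder whether BAM tethering could disturb the receptors or obstruct access. Its oleyl chain inserts into the membrane at the attachment surface, leaving most of the cell exposed, and the cells have overnight to recover. Hiding some CD20 would mainly reduce the amplitude. To mislead this comparison, tethering would have to alter binding enough to conceal a real difference between lots, which seems unlikely when both meet identically prepared cells.

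I also consider whether the falling signal really represents dissociation. A 1 nM affinity with an on-rate of roughly 10⁴–10⁵ per molar per second implies a half-life of roughly 2–20 hours, so bleaching, cell loss or quenching after internalisation could contribute. These would have to dominate the decline to hide a substantial difference. With intermittent illumination, matched labelling and rituximab's fairly slow internalisation, I expect a modest shared effect, provided the spots stay intact and dissociation is followed long enough to show a clear fall.

I would conclude that the two lots bind living Daudi B cells comparably, with high apparent affinity and association and dissociation rates agreeing to about 20%. I would report 1 nM as an apparent value for the labelled antibody under these conditions, since it includes bivalent binding and may differ on primary B cells with less CD20. That qualification leaves the lot comparison intact.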